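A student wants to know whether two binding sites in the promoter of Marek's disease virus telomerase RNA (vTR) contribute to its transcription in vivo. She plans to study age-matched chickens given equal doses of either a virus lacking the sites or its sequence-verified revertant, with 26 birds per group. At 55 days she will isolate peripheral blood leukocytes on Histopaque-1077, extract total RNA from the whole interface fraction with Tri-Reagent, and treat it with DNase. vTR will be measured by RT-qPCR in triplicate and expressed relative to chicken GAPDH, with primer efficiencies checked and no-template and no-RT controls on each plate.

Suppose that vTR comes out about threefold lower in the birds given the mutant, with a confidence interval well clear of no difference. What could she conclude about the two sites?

Let's write down what the ratio contains. On top we have vTR, which comes only from infected cells. Underneath we have GAPDH from every cell in the interface, most of which may be uninfected. So we are measuring roughly the fraction of cells infected multiplied by vTR per infected cell, and her question concerns only the second term.

Could the first term differ threefold? Equal doses match the birds on day zero, but by day 55 we have had replication, latency and, in susceptible birds, expansion of transformed T cells. The infected share of blood leukocytes can vary by orders of magnitude. Since vTR itself promotes lymphoma formation, even a modest promoter effect could change that share considerably. If infected cells made up 3% of one sample and 1% of another, we would get her whole result with identical transcription per cell. Because the mutation could shift this systematically, a tight confidence interval doesn't help.

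We might also worry about stray mutations or viral DNA being counted as RNA. The revertant, DNase and no-RT controls deal reasonably with those, but none tells us how many infected cells went into the tube.

She can therefore conclude that removing the sites lowers vTR abundance in the blood leukocyte population at 55 days. She cannot yet conclude that they drive transcription in vivo, or that their contribution is threefold. We would save part of each interface for DNA, measure viral genomes per cell by qPCR, and express vTR against that load, with an independent viral transcript as a cross-check. Better still, we would compare matched infected T-cell populations, including an earlier time before tumours expand. If the deficit persists per genome in comparable cells, it supports a transcriptional role. If it disappears, the blood result mainly reflects infected-cell burden.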